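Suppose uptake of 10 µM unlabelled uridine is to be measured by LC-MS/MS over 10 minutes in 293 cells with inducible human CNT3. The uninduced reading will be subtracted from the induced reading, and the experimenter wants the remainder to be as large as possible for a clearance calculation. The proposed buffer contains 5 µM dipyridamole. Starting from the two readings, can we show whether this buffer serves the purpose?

Without inhibitor, let the control read B and the induced cells roughly 20B. Dipyridamole nearly quadruples the first and roughly doubles the second, giving about 4B and 40B.

The ratio therefore falls from about 20 to 10. When a wide ratio is wanted, this is the reason to use 50 nM nitrobenzylthioinosine (NBMPR).

Here the goal is a difference, which grows from about 20B − B = 19B to about 40B − 4B = 36B. That also somewhat exceeds the difference with NBMPR. Keep the 5 µM dipyridamole and subtract the matched control as planned.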